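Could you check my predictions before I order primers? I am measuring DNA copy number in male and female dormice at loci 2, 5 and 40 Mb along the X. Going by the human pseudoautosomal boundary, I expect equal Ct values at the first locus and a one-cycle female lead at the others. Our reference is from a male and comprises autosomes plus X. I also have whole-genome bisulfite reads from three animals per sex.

Allow a third outcome, which is no product in females. Your reference animal's Y may be partly assembled into its X, and the human boundary cannot reveal that.

First normalise each animal's bisulfite read depth to its autosomes, retaining uncovered sites, and calculate female/male depth around each locus. A ratio near two predicts your one-cycle lead, and one predicts equal Ct values. Below about 0.3, suspect Y and confirm by male-specific PCR. Real Y sequence can exceed that cutoff, so try every primer pair on both sexes.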